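Being good at recognising a thing doesn't guarantee recognising its pieces. Think of someone examining a skin scraping for scabies. She knows a mite and she knows an egg, but the blade has left only legs and bits of shell. She scans everything, takes them for debris, and reports nothing. Her checklist set the limit on what she could find.

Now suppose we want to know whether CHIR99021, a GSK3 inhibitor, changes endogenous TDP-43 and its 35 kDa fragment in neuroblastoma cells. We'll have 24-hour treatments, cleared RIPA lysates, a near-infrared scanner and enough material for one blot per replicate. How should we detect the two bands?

We too need one observer for both whole and piece, and any piece it ignores will seem absent. Our observer is the antibody. You might choose Proteintech 10782-2-AP, since its immunogen overlaps the fragment. Yet it can show full-length protein and miss that fragment, concealing a fall of over half. Unlike the scabies error, this one has no known explanation, so you couldn't deduce the better choice.

Begin with Abcam ab57105, at 1:1,000 overnight at 4°C, on PVDF with an anti-mouse secondary. The evidence across labs is mixed, so check your vehicle lanes first. Expect to need an overexposed view, and confirm that the fragment would still be measurable at less than half that strength.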